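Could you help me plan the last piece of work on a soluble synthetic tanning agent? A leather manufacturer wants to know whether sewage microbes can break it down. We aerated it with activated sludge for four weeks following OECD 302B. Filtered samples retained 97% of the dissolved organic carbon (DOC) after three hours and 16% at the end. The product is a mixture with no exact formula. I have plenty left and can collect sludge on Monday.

Your measurements show that carbon left the water, but it could still be in the vessel. The early sample detects only rapid sorption of the starting material, and breakdown products may bind to sludge or glass weeks later. For now, report 84% DOC removal, adding that biodegradation was not distinguished from sorption and may be substantially lower.

The decisive step is to measure oxygen uptake and DOC in the same bottles.

1. Measure the product's chemical oxygen demand (COD), since its formula is uncertain.
2. Aerate fresh sludge overnight and wash it. Use 100–500 mg/L suspended solids, at 2.5–4 mg solids per mg test carbon.
3. Prepare replicate sealed bottles with pressure sensors and sodium hydroxide CO₂ traps. Include blanks, reference controls and toxicity controls.
4. Leave enough headspace oxygen for the dose's full demand plus roughly 1–1.3 mg O₂ per mg solids. Confirm that allowance with your blanks.
5. Incubate in darkness at a constant 22–25 °C for 28 days, measuring initial and final DOC.
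6. Calculate grams of oxygen consumed as 32ΔPV/(8.314T), using pressure drop in pascals, headspace volume in cubic metres and temperature in kelvin.
7. Calculate percentage biodegradation as 100 × (test uptake − blank uptake)/COD of the dose.
8. Check that the reference reaches 60% within 14 days, blanks consume at most 150 mg O₂/L, replicate relative standard deviation is at most 20%, and final pH is 6.0–8.5. Reduce loading if blanks run high.

Base your conclusion on oxygen. Expect it to trail DOC removal by roughly 10–20 points because some carbon becomes biomass. A much wider gap, with oxygen below 60%, suggests removal without mineralization, so test suspect building blocks separately and analyse the residues.

Evidence for this overestimate is limited, and your product may pass both ways. The procedure is not standardized or ring-tested, and a pass cannot prove that every constituent degrades.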